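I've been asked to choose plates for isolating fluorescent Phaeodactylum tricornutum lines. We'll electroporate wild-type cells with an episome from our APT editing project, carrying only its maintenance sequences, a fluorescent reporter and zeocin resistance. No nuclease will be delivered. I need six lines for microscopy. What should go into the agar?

This is another selection of newly transformed cells, and an obvious recipe can sometimes recover those badly. I remember that APT knockouts on 10 µM 2-fluoroadenine do substantially better with 5 µg/ml adenine, although it harms wild type. The mechanism is unknown, but the benefit belongs to cells that have lost APT and are being selected with that drug.

Without a nuclease, I won't be making such cells, and my marker calls for zeocin. My transformants will keep APT, so adenine could simply injure them.

I'll use our ordinary half-salinity L1 zeocin plates without adenine, include the usual no-DNA control, and restreak resistant colonies before checking their fluorescence.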